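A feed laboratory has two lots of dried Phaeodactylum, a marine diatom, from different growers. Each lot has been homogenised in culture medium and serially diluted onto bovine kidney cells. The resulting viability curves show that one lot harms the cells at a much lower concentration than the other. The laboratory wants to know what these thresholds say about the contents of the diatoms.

Each curve arises from two things dried together: algal cells and residues of their growth medium. At powder concentration C, let these contribute damage aC and rC. Assuming for illustration that they add, and that injury appears at level T, the tolerated concentration is T/(a + r).

Dilution reduces both contributions equally, and filtering a lysate leaves dissolved residue behind. Only while the algae are whole can a spin separate their contents from that residue. Removing r raises the limit by a factor of 1 + r/a, which differs between powders and can reach hundreds or more. Identical diatoms could therefore give very different curves.

So wash each lot twice in isotonic medium at 10% w/v, mixing and pelleting gently. Restore the volume, bead-homogenise at 4°C and clear at 200 × g for 10 minutes. Titrate against unwashed extract from 1% to 0.0001% for the intended exposure.

This argument assumes washing leaves a unchanged, so compare protein and pigment in washes and extracts. Test the washes at equivalent doses too. Any toxicity there may reflect salts or soluble algal compounds.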